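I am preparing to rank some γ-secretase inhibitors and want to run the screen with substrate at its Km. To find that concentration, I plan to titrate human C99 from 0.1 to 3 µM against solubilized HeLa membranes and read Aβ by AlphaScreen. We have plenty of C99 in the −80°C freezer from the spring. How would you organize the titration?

Schedule a purification and titrate as soon as it finishes. Your screening concentration depends on the lowest points, and in at least one version of this assay those reportedly become unreliable with frozen C99, most of all once it is over a week old. Vigorous cleavage at 3 µM and a tidy standard curve would not warn you.

For detection, dilute to below 5 nM C99 and put the same amount in the standards, since leftover substrate competes with Aβ for a limiting N-terminal antibody. Your top reaction needs more than 600-fold dilution. If Aβ then drops below the linear range, roughly 0.25–20 nM, dilute less and establish the range again at that higher C99 level.

To see whether the spring stock is usable, add three 0.1 µM reactions of it, plus inhibitor blanks. Read three twofold dilutions of each within range, against matched standards. Look for agreeing replicates and corrected concentrations that hold steady within replicate error.

Set the screening concentration from the fresh curve, and retire the spring stock from kinetic work if it fails.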